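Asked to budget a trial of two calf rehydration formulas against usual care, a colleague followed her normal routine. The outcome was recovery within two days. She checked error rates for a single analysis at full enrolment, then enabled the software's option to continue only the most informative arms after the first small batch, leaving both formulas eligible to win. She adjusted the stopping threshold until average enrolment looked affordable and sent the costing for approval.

Review: The costing is premature, because her error check covered a different design. Expected-loss dropping can raise familywise error above target even at full enrolment, probably by leaving a fortunate early estimate uncorrected. She should disable early stopping, simulate equally effective arms with dropping retained, and grow the first stage one batch at a time until error is acceptable. After checking power, she can choose the largest stopping threshold that meets both targets and validate it afresh. The budget should use that design's calf numbers, which may be higher.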